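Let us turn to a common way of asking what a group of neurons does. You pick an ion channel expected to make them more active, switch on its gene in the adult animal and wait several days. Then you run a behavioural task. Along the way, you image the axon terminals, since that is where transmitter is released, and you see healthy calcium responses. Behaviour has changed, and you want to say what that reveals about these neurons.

Count spikes against injected current before you interpret the behaviour, and do it after the same length of induction. Patch roughly ten somata in vivo per group, giving controls identical treatment without the channel. Hold near −60 millivolts and inject for one second at a time, from −40 to +100 picoamperes in tens, adjusting so that controls fire dependably. Count the quick, narrow events, and tally long plateaus separately. Check input resistance for leak, and verify the channel's current under voltage clamp.

Why go to this trouble? Over days, calcium entry in axons and dendrites can recover even though firing has all but stopped. NaChBac, supposedly an activator, does this in fly Kenyon cells, probably through slow depolarisations and local compensation. We do not know how widely that applies, and it does excite some other neurons, so measure yours.

If you cannot patch, image the cell bodies and average every one, silent cells included. And if the same current gives fewer spikes, you have suppressed your neurons, so hyperexcitability cannot be your explanation.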